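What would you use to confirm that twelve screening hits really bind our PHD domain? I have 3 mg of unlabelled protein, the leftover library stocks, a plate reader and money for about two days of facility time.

I would use ligand-observed NMR with histone peptide competition. It needs no labelling, detects weak binding and tests whether the hits use the peptide pocket. Do the plate work first to save facility time.

1. Check the stocks by LC-MS, allowing about two hours, since library compounds often degrade. For any thiol or thione, look for its disulfide (twice the mass, minus 2 Da), which can form in DMSO and may oxidise zinc-bound cysteines even when the parent is inactive. Look for precipitation at 200 µM in buffer.

2. Titrate each hit in a fluorescence polarisation assay, if your reader supports it. Use 10 to 20 nM labelled histone peptide, protein near its Kd and 0.01% Tween-20, with compound-only wells to reveal fluorescence interference.

3. Test for zinc ejection, a common source of false PHD hits. Mix 5 µM protein with 50 µM compound and 100 µM of the zinc dye PAR, without DTT or EDTA, and follow absorbance at 500 nm for an hour. Include zinc plus compound controls, because chelators can hide release. Repeat any positives with 250 µM TCEP, alongside a TCEP-only control. Protection suggests oxidation, though it doesn't prove it.

4. Spend the first facility day on STD, WaterLOGSY and CPMG experiments. Use 10 µM protein and 200 µM compound in phosphate-buffered saline with 10% D2O and at most 2% DMSO. Run each compound without protein to expose aggregation, then add excess peptide to the positives and look for a reduced binding signal. Warn the facility if your stocks are in ordinary DMSO, which needs suppressing.

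5. Use the second day to measure affinities for the best three or four by SPR, with a DMSO correction and peptide as the positive control. ITC is better if immobilisation harms the protein, provided the hits are soluble and bind at about 20 µM or tighter.

For an 8 kDa domain, twelve 500 µl NMR samples take about 0.5 mg of protein and 10 µl of each 10 mM stock. Such small proteins give weak STD signals, so don't reject a hit on that alone. A GST fusion helps, with GST alone as a control.

If the results remain ambiguous, make nitrogen-15 labelled protein for HSQC titrations. Confirm any winners with fresh powder.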